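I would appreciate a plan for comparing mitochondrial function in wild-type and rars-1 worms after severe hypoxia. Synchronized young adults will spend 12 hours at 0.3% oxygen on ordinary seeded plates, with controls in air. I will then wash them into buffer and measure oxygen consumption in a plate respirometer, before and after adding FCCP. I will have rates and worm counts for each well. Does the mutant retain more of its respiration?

A hasty answer would compare raw rates per well and mistake a difference in worm number or baseline respiration for protection. The usual normalization and your air controls deal with that.

There is a further complication when this comparison is made with the dye TMRE. After severe hypoxia, it stains puncta that in muscle nearly all coincide with mitochondrial protein aggregates. Wild type forms them, whereas rars-1 animals have far fewer or none. Because it is unknown whether that staining reflects membrane potential, imaging experiments need puncta counts and intensities calculated with and without them.

Your worms are unstained, and your instrument measures oxygen. Dye held in puncta cannot contribute to the readout, whatever the reason they hold it, so standard respirometry is appropriate.

1. Prepare all four groups in parallel, matched for developmental stage.
2. Wash away the bacteria, which also consume oxygen. Keep the interval between leaving the chamber and measurement the same for both strains.
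3. Load similar numbers of worms into replicate wells, spread the groups across the plate, and include wells containing only buffer.
4. Record basal consumption until it is stable, then add FCCP according to your established protocol and record the uncoupled rate. Here the uncoupler simply measures respiratory capacity.
5. Correct for the blanks and divide by the number of worms. Note any dead animals, and account for body size if the strains differ.
6. For each strain, divide the rate after hypoxia by the rate of its own air control. Do this separately for basal and uncoupled respiration.
7. Repeat with independent batches, and compare the retained fractions between strains, using the batches as your replicates.

Describe the outcome as respiration after reoxygenation, since that is when you measure it. Go ahead with the assay, with no puncta counts or correction.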